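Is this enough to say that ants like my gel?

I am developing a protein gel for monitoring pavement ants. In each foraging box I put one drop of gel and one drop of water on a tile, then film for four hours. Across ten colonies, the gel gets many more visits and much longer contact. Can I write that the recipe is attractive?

Not yet. Flies visit and linger on even plain agar far more than water, sometimes about as much as on bait. Whether ants do needs checking. Dissolve 1–2% agar in hot water, add nothing else, and set drops matching your gel's volume, confirming that they stay raised for four hours. Offer gel beside agar, randomising sides. Separately, offer agar beside water to measure the response to the blank itself. Compare visits and contact time within each pairing, with colonies as replicates. If agar beats water and your gel cannot beat agar, the recipe's attraction remains unproven.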